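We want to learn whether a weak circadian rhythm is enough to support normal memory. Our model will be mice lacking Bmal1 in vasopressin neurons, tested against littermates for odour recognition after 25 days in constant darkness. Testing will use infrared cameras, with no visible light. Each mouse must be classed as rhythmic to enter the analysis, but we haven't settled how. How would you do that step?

Most people would worry about the test lighting resetting the clock, but working without visible light takes care of that. My concern is that you're giving each animal a fixed label for a property that may not be fixed. When an oscillation is only just detectable, it can be present in one measure and absent from another, or present this week and gone the next.

Your label has to hold on day 25. A periodogram of an entire wheel record could admit a mouse on the strength of cycles that ended two weeks earlier. Late wheel data alone could exclude most of your mutants, including any whose temperature still cycles. You would either credit memory to a rhythm you hadn't demonstrated or discard useful animals.

In this line, a weak home-cage rhythm usually continues, whereas wheel rhythms can disappear in most animals after about 10–20 days in darkness. So don't pick wheels in the hope of firming up the rhythm. Why the assays differ is unknown, and experience elsewhere is mixed, which makes a local pilot worthwhile.

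In that pilot, record motion or temperature for four weeks in darkness, with and without wheels. Compare equal early and late windows for each mouse, including the final week, and check that littermate controls score as rhythmic in both. Unless the pilot argues otherwise, house the memory cohort without wheels and use the home-cage readout. Decide inclusion from a chi-square periodogram of the ten days just before testing, and state that assay and window when you report the result.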